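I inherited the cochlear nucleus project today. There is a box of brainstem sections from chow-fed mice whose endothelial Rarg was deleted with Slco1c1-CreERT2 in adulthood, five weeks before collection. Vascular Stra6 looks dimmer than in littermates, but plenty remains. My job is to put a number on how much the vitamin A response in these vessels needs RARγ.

What could that remaining stain mean? Another receptor might be working, but these animals ate vitamin A for months with RARγ intact. I could be seeing expression left from before tamoxifen. These slides cannot separate the two, and waiting longer might not either.

I need Stra6 to be low when the receptor goes. I'll start dams on vitamin A-free food at embryonic day 14 and keep the pups on it, monitoring growth. Starting at weaning risks interference from liver stores. Both genotypes will get tamoxifen at four weeks, 2 mg intraperitoneally daily for three days. From week five they'll eat 14,000 IU/kg vitamin A, and I'll collect at week six. Without that refeeding, even my controls would have little signal.

Some mice of each genotype will stay depleted as baselines. I'll score strong and weak Stra6 separately along CD31-positive vessels, then report 1 − (knockout rise / control rise). I must also confirm deletion, low baselines and full control recovery.

That number will describe induction. The old box speaks only to maintenance.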